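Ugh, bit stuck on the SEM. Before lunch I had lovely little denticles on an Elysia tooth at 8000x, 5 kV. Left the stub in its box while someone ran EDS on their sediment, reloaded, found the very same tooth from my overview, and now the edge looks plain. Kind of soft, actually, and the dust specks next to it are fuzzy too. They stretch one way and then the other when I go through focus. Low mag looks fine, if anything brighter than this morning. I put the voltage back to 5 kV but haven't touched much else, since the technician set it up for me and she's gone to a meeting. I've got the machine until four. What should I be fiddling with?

That stretching through focus is astigmatism, so you want the X and Y stigmators. The brighter image suggests the beam current is also still set high for EDS, which would blur fine denticles.

Restore the beam settings first, because changing them can upset the stigmation. Check this morning's image data bar or metadata, and match the spot size or probe current, aperture, working distance and detector. Without those, try a smallish spot, the standard aperture (often about 30 µm), secondary electrons and 8 to 10 mm. Watch the chamber camera if you raise the stage.

Next, find a round dust speck beside the tooth at about 10,000x. Focus midway between the two stretched positions, where it looks evenly blurred. Adjust X for the sharpest image, then Y, refocus, and repeat two or three times. You're there when it blurs evenly on both sides of focus. If it slides sideways as you focus, centre the aperture using the wobbler, provided you've been shown how, then stigmate again.

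Return to the tooth and use a slow scan, since lower current looks grainier. Fuzzy dust points to the optics, so your denticles are very likely intact. If twenty minutes doesn't fix it, message the technician and collect your low magnification overviews until she's back.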